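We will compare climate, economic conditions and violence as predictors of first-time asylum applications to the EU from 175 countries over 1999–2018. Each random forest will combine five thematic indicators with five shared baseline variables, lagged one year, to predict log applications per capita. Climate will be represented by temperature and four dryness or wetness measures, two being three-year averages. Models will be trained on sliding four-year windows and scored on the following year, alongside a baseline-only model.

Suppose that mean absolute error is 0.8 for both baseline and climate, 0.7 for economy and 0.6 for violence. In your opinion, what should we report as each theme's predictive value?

I start by following someone from a shock to an entry in the asylum figures. After a drought, that person may stay, move internally, cross to a neighbouring country or enter Europe by another route, and none of that is counted. The drought may also turn into lost income or conflict and be credited to those themes, or act too slowly for the lag and three-year averages. These losses could be large, which would matter for a claim about what causes migration. They do not undermine a comparison of predictors of next year's applications.

Next, the indicators enter a forest that sees the same countries in training and testing. Could the gains come merely from recognising countries and recalling their usual levels? That would require economy and violence to be much better country identifiers than the baseline and climate variables. Yet five baseline variables probably distinguish countries already, and temperature, usually a good geographical marker, adds nothing. Persistent country differences may contribute, but I doubt that recognition alone explains the ranking. I would want a comparison with last year's applications before claiming that any model anticipates surges.

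Finally, the errors are averaged, and each score includes whatever the baseline contributes. A theme's value is therefore its improvement over 0.8. Any climate information already carried by the baseline earns no credit, and a benefit confined to a few countries could disappear in the rounding, so my claim would concern average added value.

I would report that violence reduces mean absolute error by 0.2 log units, or 25%, economy by 0.1, or 12.5%, and climate by nothing detectable at this precision. Violence is the strongest predictor and economy is second, while these climate indicators add no measurable skill beyond the baseline for EU asylum applications one year ahead. The gains may overlap, so I would neither sum them nor present them as causal shares.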